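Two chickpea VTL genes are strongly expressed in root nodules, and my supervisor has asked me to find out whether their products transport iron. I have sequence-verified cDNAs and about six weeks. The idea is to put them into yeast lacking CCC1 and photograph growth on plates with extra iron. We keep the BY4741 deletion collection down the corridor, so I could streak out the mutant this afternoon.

Today's first task is actually an email asking for DY150 Δccc1 and its wild-type parent. Partial rescue by a VTL can be visible in that W303 derivative and vanish in BY4741. The reason is unknown, and support is too narrow to say it applies to every VTL, but I could not interpret a blank from the collection strain. Picking extra colonies would only repeat the same background.

If nobody can send it, I can delete CCC1 in another W303 strain and validate that. While waiting, I will move both cDNAs into pYES2.

My controls, all in DY150, will be vector-only parent, vector-only mutant, and mutant expressing Arabidopsis VIT1, ideally with a proven VTL too. Fivefold dilutions go onto synthetic galactose plates without uracil, containing either no added iron or 5 mM FeSO4. Everything must grow on the former. On the latter, provided the controls separate, beating the vector-only mutant counts as rescue.

Should I try the corridor strain meanwhile, any negative stays marked inconclusive until I have repeated it in DY150.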